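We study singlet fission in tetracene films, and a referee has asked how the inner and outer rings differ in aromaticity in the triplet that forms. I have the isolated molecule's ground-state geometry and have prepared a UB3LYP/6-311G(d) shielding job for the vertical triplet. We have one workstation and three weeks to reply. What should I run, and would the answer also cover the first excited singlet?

Run UHF alongside your UB3LYP job, and call a ring antiaromatic only if both support it. In smaller acenes, UB3LYP places the triplet ring index NICS(1)zz about 10–30 ppm above full π-space CASSCF, even when spin contamination is negligible. UHF tends to miss on the aromatic side, so it reveals which labels depend on the method. CASSCF would be preferable, but tetracene needs eighteen electrons in eighteen orbitals, which is unrealistic for shieldings on your workstation.

First, set up both triplet jobs with gauge-including atomic orbitals (GIAO), your ground-state geometry and 6-311G(d). Check from the symmetry and singly occupied orbitals that they reach the same state.

Next, obtain the orbital shielding 1 Å above each ring center. With z normal to the molecular plane, NICS(1)zz is −σzz. Leave out spin contributions.

Then compare the methods ring by ring. Two clearly positive values indicate antiaromaticity, two clearly negative values indicate aromaticity, and two within a few ppm of zero indicate nonaromaticity. Modest values with opposite signs mean probably nonaromatic, and the referee should see both. A lone UB3LYP value around +10 ppm settles nothing.

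For doubtful rings, see whether isotropic NICS(0) and NICS(1) approach zero. Avoid NICS(0)zz, which can be large and positive without antiaromaticity. An isotropic shielding map also helps, since strongly antiaromatic rings are deshielded inside and have weakened bond shielding displaced outward.

Finally, state the limits. The true value need not lie between your pair. The size of the bias is uncertain for tetracene and may be smaller, so apply no offset. If you can borrow cluster time, check your pair against CASSCF(14,14)-GIAO on anthracene in Dalton.

Keep your conclusions to the triplet. In the shorter acenes, the ¹La singlet is magnetically aromatic and ¹Lb is strongly antiaromatic, so your singlet needs its own treatment.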